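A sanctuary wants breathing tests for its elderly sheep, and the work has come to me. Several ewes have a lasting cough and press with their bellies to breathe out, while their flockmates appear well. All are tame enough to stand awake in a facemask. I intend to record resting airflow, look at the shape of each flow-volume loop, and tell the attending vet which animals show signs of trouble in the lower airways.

My instinct is to look for a scooped or flattened expiratory curve, but I cannot clear a ewe for lacking one. Small dogs with severe bronchomalacia and expiratory effort show neither shape. They exhale quickly, then trail off at low flow for about three quarters of expiration. So little air moves in that tail that it almost disappears on a volume axis. Whether sheep do this is unsettled, so I will assume that their loops could hide a tail too, and measure against time.

I need a calibrated pneumotachograph matched to the animal's size and sampling at 200 Hz. Each ewe gets several minutes to settle in a quiet place, with the mask snug and her head neutral. I will keep 5–10 repeatable breaths without artifacts, and record the healthy flockmates in the same way.

My first number comes from the flow-time plot. I find peak expiratory flow, mark where flow then falls below 25% of it, and divide the time from that mark to end expiration by total expiratory time. A long tail raises this fraction.

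For the second, I integrate flow so that volume falls from tidal volume to zero during expiration. I divide the area under that volume-time curve by tidal volume times expiratory time, then multiply by 100. Early emptying lowers this percentage.

The starting flags in dogs are a fraction above 0.14 or an area of 31% or less. Those are unvalidated, so the healthy ewes will be my reference. If a tail looks doubtful, I will reseat the mask, re-zero the flow and repeat the recording. Naming any airway collapse is a job for bronchoscopy.

The vet will get the loop, both time plots and both numbers for each ewe, and I will mark as abnormal those with a longer tail or smaller area than their healthy flockmates, even without a scoop.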